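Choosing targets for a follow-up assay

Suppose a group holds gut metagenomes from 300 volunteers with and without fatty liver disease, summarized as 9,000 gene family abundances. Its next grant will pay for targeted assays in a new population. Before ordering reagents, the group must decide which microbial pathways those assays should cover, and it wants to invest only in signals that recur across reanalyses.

The choice of pathways inherits every omission in the underlying gene list. If that list requires selection in every data split, ranking by SHAP can leave little to map, even though the classifier predicts well. Averaged Gini importance tends to give more repeatable selections.

1. Create ten training/test partitions, and grow 20 forests per training set, varying the seed and validation holdout.
2. Average their normalized Gini importances and sort them from largest to smallest.
3. Join the curve's endpoints, and retain families ranked ahead of the point farthest beneath that line.
4. Repeat on the retained families for at most five rounds, storing lists and median AUCs.
5. Map the families common to all ten partitions onto pathways.

Before dismissing a pathway absent from the highest-scoring round, consult the preceding rounds. Where patients are easily distinguished, a handful of families maintains AUC while other useful targets disappear.

Gini's advantage has not appeared in every laboratory, so tabulate selection frequencies under both metrics with the same partitions before purchasing. Repeatability does not prove biological relevance, and the candidates still need confirming in the new population.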